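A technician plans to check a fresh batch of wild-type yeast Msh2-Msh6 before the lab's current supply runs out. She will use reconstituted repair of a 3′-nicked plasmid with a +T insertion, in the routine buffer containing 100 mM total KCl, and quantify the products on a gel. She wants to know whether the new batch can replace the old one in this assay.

Question 1. What is the most important thing for her to do?

She should run equal concentrations of the new and old batches side by side in the routine buffer. She should balance the storage buffer between tubes, include a reaction without Mlh1-Pms1 as background, and use an amount of Msh2-Msh6 that does not saturate the assay, so that a weak batch will show.

Question 2. Does she need to repeat the comparison at 140 mM KCl?

No. That comparison is for deciding whether a mutant is proficient, since Msh2-Msh6-S1036P repairs well at 100 mM and reveals an Mlh1-Pms1 activation defect at 140 mM. Both of her batches are wild type, whose repair does not fall over that range. The routine buffer answers her question.

Question 3. How should she decide?

She should subtract background from each repaired fraction and compare the batches across replicates. If they agree within the assay's normal variation, she should note the conditions and put the new batch into use.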